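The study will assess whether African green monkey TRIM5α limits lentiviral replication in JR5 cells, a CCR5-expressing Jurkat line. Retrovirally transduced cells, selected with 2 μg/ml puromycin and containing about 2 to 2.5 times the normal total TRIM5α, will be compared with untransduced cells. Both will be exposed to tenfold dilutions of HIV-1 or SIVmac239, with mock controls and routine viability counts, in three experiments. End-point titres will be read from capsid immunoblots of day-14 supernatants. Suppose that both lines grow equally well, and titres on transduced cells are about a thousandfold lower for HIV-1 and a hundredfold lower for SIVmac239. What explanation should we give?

An end-point titration needs cells that support viral spread, and your untransduced JR5 titres establish that for both viruses. Each virus is compared with itself across the two lines, so differences in capsid antibody sensitivity largely cancel.

Could extra TRIM5α inhibit replication nonspecifically? Heavy overexpression can exaggerate restriction or disturb cells, but your total is only 2 to 2.5 times normal, and growth is unaffected. Human TRIM5α acts weakly against these viruses, so roughly doubling the amount of protein is very unlikely to cost two or three logs without a change in capsid recognition.

Puromycin selection might also have enriched cells with less CD4 or CCR5. That would require a substantial receptor loss across the selected population, which is unlikely and easily checked by flow cytometry.

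I would explain the result as restriction of both viruses by African green monkey TRIM5α, most likely through recognition of incoming capsids and disruption of uncoating and reverse transcription. It works at modest expression in a human T-cell line, with HIV-1 apparently the more sensitive virus. Report the thousandfold and hundredfold reductions as approximate effects on establishing a spreading infection over 14 days, since they need not equal the block in a single cycle.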